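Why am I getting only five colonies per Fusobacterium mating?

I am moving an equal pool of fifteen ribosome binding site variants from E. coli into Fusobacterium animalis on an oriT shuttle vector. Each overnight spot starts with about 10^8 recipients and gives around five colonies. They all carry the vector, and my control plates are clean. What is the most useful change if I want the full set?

Give the recipient 15 minutes in 12% (vol/vol) ethanol, then wash it before adding donor. You may gain about fourfold, while the familiar 42°C shock may do nothing. The evidence covers only one strain, so compare ethanol, heat and no treatment on split cultures, checking survival and total colonies.

Scale up too, because your rate is within the normal 10^-8 to 10^-7 per recipient. A 95% chance of recovering k variants takes about k × ln(20k) independent transconjugants. You need 86, which means roughly two billion untreated recipients, plus extra for siblings.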